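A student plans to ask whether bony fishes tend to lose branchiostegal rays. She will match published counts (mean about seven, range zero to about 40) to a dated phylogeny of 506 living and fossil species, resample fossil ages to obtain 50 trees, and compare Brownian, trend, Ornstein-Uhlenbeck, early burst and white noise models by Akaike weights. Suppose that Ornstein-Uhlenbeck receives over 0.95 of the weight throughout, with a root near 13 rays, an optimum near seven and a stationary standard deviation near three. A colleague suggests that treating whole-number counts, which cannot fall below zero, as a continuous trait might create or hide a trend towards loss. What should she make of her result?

Let's stand where the fish stands. It forms a whole number of rays during development, and that number stays put through adult life, capture and preservation. Fossilisation may hide a few, but undercounting ancient fishes would weaken an apparent decline. Its descendants occasionally gain or lose a ray, and over millions of years those steps can add up to something close to continuous change.

Does the step size matter? Rounding adds a variance of roughly one twelfth, against a stationary variance of nine. That is about one per cent, and it has no preferred direction, so we cannot get a six-ray fall from it.

Does our lineage feel the floor? At 13 rays it is far away, and at seven it is still about 2.3 standard deviations above zero. The fitted distribution puts only about one per cent of its mass on impossible negative counts. We would worry if the optimum were one or two rays, with many lineages piled against zero. Here few would be, and a floor that merely blocks further loss would push a random walk's mean upwards, which cannot explain a fall from 13 to seven.

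A fish with 40 rays is having a different history, about eleven standard deviations above the optimum. A single process clearly doesn't describe such lineages, so we would identify them and check the fit without them. A few exceptional groups are more likely to inflate the variance than to create the general decline.

She can therefore keep her reading. Among the models compared, the data strongly favour a decline from about 13 rays towards about seven, levelling off there, with lineages below seven tending to gain. Discreteness and the zero bound are unlikely to have created or hidden that pattern. She should describe seven as a statistical long-run mean, since the fit alone does not establish selection for that number.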